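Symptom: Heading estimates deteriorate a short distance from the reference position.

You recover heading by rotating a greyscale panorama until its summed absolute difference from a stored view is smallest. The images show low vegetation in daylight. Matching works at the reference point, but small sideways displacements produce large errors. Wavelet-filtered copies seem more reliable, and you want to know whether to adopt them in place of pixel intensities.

Likely cause: Bright sky against dark plants produces the largest differences in the sum. The match therefore tends to align nearby silhouettes, which move most when the camera moves. Detail filters turn uniform sky into zeros, so their apparent advantage may be simple sky removal.

Remedy: Choose a sky threshold from the intensity histogram, and confirm that the mask spares pale ground. Set the masked pixels to zero in both stored and current views, leaving everything else unchanged. Check that this lowers the contrast between sky and terrain, since zero is not an optimised value.

Rerun raw pixels, masked pixels and your filters at 0.5, 1, 2 and 4°/px. For each, find the displacement at which 10% of locations have errors above 22.5°.

Interpretation: At 1°/px, masking can take pixels from about last place to level with edges and ahead of wavelets. Credit a filter only if it beats the masked pixels. Wavelets are likeliest to do so at high resolution, where distant detail survives. The evidence is mostly simulated, so test your own scenes, including tilt and obstruction, before switching.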